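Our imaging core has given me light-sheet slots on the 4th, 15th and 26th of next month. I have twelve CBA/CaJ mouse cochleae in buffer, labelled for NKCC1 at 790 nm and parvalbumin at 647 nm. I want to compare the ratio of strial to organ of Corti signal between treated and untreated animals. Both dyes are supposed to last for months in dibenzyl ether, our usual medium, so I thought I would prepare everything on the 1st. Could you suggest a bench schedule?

Prepare four ears at a time, starting on the 1st, 12th and 23rd, with both groups in every batch. Your dyes may last, but the tissue changes. Once it has sat in dibenzyl ether for one to two weeks, the stria starts glowing nonspecifically in both your channels, most consistently at 790 nm. That could swamp NKCC1 and raise your ratios, even after local background subtraction.

On each starting day, take trimmed, agarose-embedded ears through 20, 40, 60, 80 and 100% ethanol, an hour apiece, and leave them in fresh 100% overnight. Next day, give three hours in two parts dichloromethane to one part ethanol, then two 15-minute changes of pure dichloromethane. Move them into dibenzyl ether and image within the week. Never shake them, as the organ of Corti tears easily.

Refrigerate the others at 4 °C in PBS with azide, protected from light. That hold is sensible but unproven, so add no-primary ears to each batch and compare strial background across dates.

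If you must prepare everything together, clear in ethyl cinnamate, after confirming that NKCC1 shows through the extra pigment.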